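Dear student,

A hydroponic grower naturally assumes that manganese leaving the tank water has entered the lettuce. Yet about half the supply can end up in neither plants nor water, possibly through precipitation or microbial oxidation, while the tank stays clear. Disappearance adds up every exit, so crediting it to one exaggerates that one.

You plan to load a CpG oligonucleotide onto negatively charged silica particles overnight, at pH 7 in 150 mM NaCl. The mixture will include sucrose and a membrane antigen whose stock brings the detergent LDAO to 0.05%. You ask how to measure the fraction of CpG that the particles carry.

You could spin them down and see what is missing, but then CpG is your manganese and silica your lettuce. Is there another exit? In buffers used with aluminum adjuvants, 0.05% LDAO can remove free CpG, apparently by precipitation, even in clear, neutral saline. Partial depletion with a negatively charged adjuvant therefore points first to the detergent, and I suspect your silica could get the same undeserved credit.

Laboratories differ on this, so check before choosing. Incubate particle-free CpG overnight with and without LDAO, spin, and read absorbance at 260 nm against matched blanks. Make the detergent-free tube your reference, since the other may lose CpG too. If recovery falls short, reduce LDAO as far as antigen solubility permits and retest with antigen present. Measure loading by depletion only once particle-free recovery is complete.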